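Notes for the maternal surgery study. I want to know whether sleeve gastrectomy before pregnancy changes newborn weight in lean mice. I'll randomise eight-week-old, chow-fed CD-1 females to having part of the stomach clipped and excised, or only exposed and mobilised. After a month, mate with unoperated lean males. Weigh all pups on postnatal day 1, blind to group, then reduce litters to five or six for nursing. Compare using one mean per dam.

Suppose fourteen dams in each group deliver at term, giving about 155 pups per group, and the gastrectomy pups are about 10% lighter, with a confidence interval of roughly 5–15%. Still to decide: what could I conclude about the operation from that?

The obvious reading is that sleeve gastrectomy before pregnancy lowers newborn weight in these lean mice. Allocation is random, the sham controls for anaesthesia and opening the abdomen, weighing is blind, and the dam is the unit of analysis.

Litter size could undo that reading, because pups in larger litters tend to be lighter. The gastrectomy dams would need to have appreciably larger litters, probably by several pups, to explain a 10% deficit. But about 155 pups from fourteen dams gives roughly eleven per litter in both groups, so that difference isn't there. Variation among individual litters is already reflected in the confidence interval. Reducing litters happens after weighing and cannot affect the result, and both groups deliver at term.

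The straightforward conclusion holds. In chow-fed CD-1 mice mated a month after surgery, sleeve gastrectomy reduces day 1 pup weight by about 10%, plausibly 5–15%, relative to sham surgery, without an accompanying change in average litter size.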